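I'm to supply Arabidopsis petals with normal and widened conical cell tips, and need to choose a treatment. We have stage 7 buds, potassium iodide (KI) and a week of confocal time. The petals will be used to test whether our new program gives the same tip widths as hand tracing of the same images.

Mounting could squash the tips, but both methods will see identical images, so that needn't worry me.

Scavenging H2O2 with KI is the obvious route, and removing one member of a linked pair can disturb the other, which misleads anyone assigning causes. In platelets, GsMTx-4 inhibits an ATP receptor along with force-sensitive channels, inflating their apparent role in clotting. Likewise, repeated KI can raise the petal superoxide signal. Reports vary, so anyone blaming peroxide loss should stain for both species.

But I'm assigning no cause. A wide tip tests the program equally well whichever oxidant widened it. I'll give five daily doses of 1 mM KI alongside mock, image the middle of the adaxial blade at stage 14, and compare the two sets of widths, without oxidant stains.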